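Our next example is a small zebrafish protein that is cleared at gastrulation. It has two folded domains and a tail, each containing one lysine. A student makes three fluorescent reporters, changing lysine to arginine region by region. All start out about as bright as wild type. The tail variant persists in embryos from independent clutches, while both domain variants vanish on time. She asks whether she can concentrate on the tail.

A reporter shows you the combined effect of every substitution it carries. When you replace many lysines in a folded domain, one change may protect the protein while the others somehow cancel that protection. The reporter vanishes, and you discard the very domain you were looking for. In that situation you would go back and test likely sites individually.

Now count the changes in her constructs. Each region has one lysine, so each variant is already a single mutant. There are no accompanying substitutions to hide anything, and there is nothing smaller to test. She can read the results in the ordinary way. Neither domain lysine is individually required for clearance, and the tail lysine is needed for its normal timing.

So yes, she should concentrate on the tail. She should score the fraction of cells retaining signal at matched stages and confirm that the variant sits in the right compartment. If she then wants to say that ubiquitin attaches to that lysine in these embryos, she will need biochemical evidence, because persistence alone does not show attachment.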